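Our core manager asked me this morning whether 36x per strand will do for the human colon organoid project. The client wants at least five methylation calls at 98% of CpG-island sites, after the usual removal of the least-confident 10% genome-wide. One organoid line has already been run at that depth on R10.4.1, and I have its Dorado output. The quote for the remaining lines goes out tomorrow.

I must count, in the finished line, the island sites that had five calls until filtering took them below five, then divide by all island sites. Adding the share that never reached five gives the total to compare with the client's 2% allowance. A mean-depth model would pass us easily, yet uncertain calls gather at specific sites, apparently mainly unmethylated ones. Filtering alone could cost around 10%, and extra flow cells may recover little. Support for that number is slim, so my count will decide what we promise.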